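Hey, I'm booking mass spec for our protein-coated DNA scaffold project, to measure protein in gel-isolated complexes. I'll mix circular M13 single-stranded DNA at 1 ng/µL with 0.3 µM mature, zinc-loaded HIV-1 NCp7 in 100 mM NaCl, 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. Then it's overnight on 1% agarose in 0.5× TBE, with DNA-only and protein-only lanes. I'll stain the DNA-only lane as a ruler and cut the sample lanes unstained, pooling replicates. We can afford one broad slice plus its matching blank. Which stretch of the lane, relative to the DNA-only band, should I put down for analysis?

A basic protein ordinarily slows DNA by adding mass and cancelling charge, which would put the slice behind the free band. Whether that applies here depends on coverage and shape. DNA at 1 ng/µL is about 3 µM in nucleotides, so the mixture contains one NCp7 per ten nucleotides. With a footprint of roughly five to eight nucleotides, coating should be substantial but incomplete.

NCp7 can aggregate nucleic acids into material that stays in the well. That is most likely at or above saturation, however, and this dilute, subsaturated mixture should favor individual coated circles. Dissociation overnight is another possibility, but the low ionic strength of 0.5× TBE favors binding. Its EDTA could remove some zinc, although electrostatic association should persist. Free protein is positively charged and should move toward the cathode, contributing little background down the lane.

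That leaves the mobility of a single coated circle. Naked M13 is a large, floppy molecule whose movement through agarose depends strongly on its dimensions. NCp7 is small and compacts single-stranded DNA efficiently. At this loading, the reduced sieving of a condensed particle can outweigh its added mass and reduced effective charge, especially since binding partly replaces counterions already associated with the DNA. The complex may therefore outrun naked DNA, and a conventional slice above the band could miss it.

The best single choice is the stretch just ahead of the DNA-only band, toward the anode, from the level of that band to about one and a half times its migration distance, with the identical stretch of the protein-only lane as the blank. Faster migration is a moderately confident expectation, and the far boundary is an estimate. Staining one spare sample lane alongside the ruler would confirm the position before cutting, without adding a mass spectrometry sample.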